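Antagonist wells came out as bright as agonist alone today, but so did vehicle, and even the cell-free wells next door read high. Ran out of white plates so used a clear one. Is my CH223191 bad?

Your CH223191 is probably fine, and the clear plate is the likely culprit. Light travels through clear plastic into neighboring wells, and a bad antagonist wouldn't make vehicle or cell-free wells bright. This run can't tell you whether it worked.

If the plate is still glowing or you have spare lysate, borrow a white plate, transfer equal volumes and reread, adding fresh substrate for a flash assay. Solid black also works, with lower counts. Include a reagent-only blank far from the samples. If the blanks drop and vehicle separates from agonist, it was crosstalk.

Crosstalk alone doesn't usually make everything equally bright, so also check the original plate's distant empty wells. If those read high, lower the gain or integration time in case of saturation, and let the plate sit in the dark for ten minutes to lose any afterglow. If only wells containing reagent are high, try fresh reagent, as it may have picked up luciferase. If blanks are clean after transfer but vehicle stays bright, suspect agonist carryover and remake the medium and DMSO.

For the repeat, you can grow cells in clear plates and transfer lysates to white for reading. Add 10 µM CH223191 an hour before a half-maximal agonist dose. Only replace the stock if that fails with clean controls, remembering that it blocks some agonists, such as beta-naphthoflavone, poorly.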